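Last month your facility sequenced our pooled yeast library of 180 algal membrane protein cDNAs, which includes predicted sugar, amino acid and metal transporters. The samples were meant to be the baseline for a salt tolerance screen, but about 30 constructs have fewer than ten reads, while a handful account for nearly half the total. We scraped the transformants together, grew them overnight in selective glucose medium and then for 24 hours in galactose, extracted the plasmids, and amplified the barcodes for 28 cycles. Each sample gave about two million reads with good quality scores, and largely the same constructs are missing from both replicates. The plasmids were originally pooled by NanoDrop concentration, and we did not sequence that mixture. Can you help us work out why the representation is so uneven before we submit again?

The likeliest cause is the 24 hours in galactose. Assuming your cDNAs are under a GAL promoter, that step was already a selection: many membrane proteins slow yeast growth, so harmless or nonexpressing constructs take over. Two million reads gives about 11,000 per construct, so depth is ample, and matching dropouts argue against random loss.

Next most likely is an uneven starting pool, since NanoDrop also counts RNA and genomic DNA, and poor preps transform badly. PCR bias comes third. Using 28 cycles can exaggerate differences, but near absence would more likely reflect a primer mismatch or an error in the barcode reference. Too few transformants could also explain it if both replicates came from one scrape.

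To separate these, sequence the original plasmid mixture and any saved cells from before induction, alongside the galactose sample. Constructs lost only after galactose are toxic, those lost between plasmid and glucose point to transformation or outgrowth, and those absent throughout indicate pooling or detection. For a quicker answer, transform five missing and three abundant constructs individually and spot them on glucose and galactose. Also search the unassigned reads for the missing barcodes, and check that the dominant plasmids have intact inserts.

For the resubmission, pool equimolar amounts using a fluorescent DNA assay, collect at least 20,000 transformants, and freeze aliquots after minimal growth in glucose. Take your baseline there. Extract from about 100 million cells, and combine three PCRs stopped in exponential phase, usually around 18 to 22 cycles.

For the screen, pregrow in raffinose, induce for four to six hours, sample again, and split into galactose with and without salt, in triplicate. Compare the arms after similar numbers of doublings, so that expression burden isn't mistaken for a salt effect. If the same constructs still disappear, use a weaker promoter or test them individually, since they may include your most active transporters.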